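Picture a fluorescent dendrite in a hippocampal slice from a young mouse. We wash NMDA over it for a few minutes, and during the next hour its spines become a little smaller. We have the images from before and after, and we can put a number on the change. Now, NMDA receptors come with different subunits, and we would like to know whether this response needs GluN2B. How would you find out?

Most of you would reach for Ro 25-6981. But that drug turns down current allosterically, and these spines respond to agonist binding even when no ions pass. You could lose half the current, watch them shrink normally, and wrongly dismiss GluN2B. You have to stop the binding itself. So use conantokin-G, a competitor at the GluN2B glutamate site, at 2 µM. Start it 40 minutes before recording, leave it in throughout, and run vehicle slices alongside. Much less shrinkage with the peptide is your evidence that GluN2B is needed.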